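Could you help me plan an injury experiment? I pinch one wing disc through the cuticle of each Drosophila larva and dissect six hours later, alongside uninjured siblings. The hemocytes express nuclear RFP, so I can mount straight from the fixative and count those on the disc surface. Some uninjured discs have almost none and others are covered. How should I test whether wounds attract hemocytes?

Hemocytes stick loosely to any disc in widely varying numbers, while recruited ones seem to hold tighter. Mounting directly preserves that background, so titrate your washing. Count fixed uninjured, wounded and known recruiting discs after zero through five gently rotated 10-minute washes in PBS with 0.1% Tween-20. Pick the point, probably three or four, where uninjured counts settle low and positives retain cells, then use it on fresh larvae. Unequal retention is your readout, and rough washing destroys it. Evidence comes from cell competition and differs between labs, so verify this window for wounds.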